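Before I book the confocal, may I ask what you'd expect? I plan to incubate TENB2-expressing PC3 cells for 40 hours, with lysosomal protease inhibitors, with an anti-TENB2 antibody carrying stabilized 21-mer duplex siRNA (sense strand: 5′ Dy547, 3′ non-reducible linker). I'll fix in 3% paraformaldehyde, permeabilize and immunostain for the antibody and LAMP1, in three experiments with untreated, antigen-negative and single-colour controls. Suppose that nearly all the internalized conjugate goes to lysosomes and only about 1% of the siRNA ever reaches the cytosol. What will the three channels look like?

I'm using Dy547 as a stand-in for siRNA, so I first ask whether the dye and the unlabelled guide could end up in different places. A stabilized 21-mer duplex should stay largely paired at 37 °C, even at lysosomal pH, and strand separation mainly happens during Argonaute loading in the cytosol. That concerns only the escaped 1%. Much of the guide would have to leave separately to make my picture misleading, which the premise excludes. Any dye clipped off in lysosomes would mostly stay there or wash away.

Next I compare the two compartments, because their signals aren't equally detectable. If lysosomes occupy roughly 1 to 5% of the cell and hold 99% of the label, they are thousands of times brighter per volume than the cytosol. Permeabilization may also wash out some free siRNA, but that only dims something already likely to be lost in the autofluorescence seen in untreated cells.

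Would the antibody disappear while the dye persists? Over 40 hours it could, but the protease inhibitors should preserve enough epitopes for staining, even if intensity ratios vary between vesicles.

I therefore expect bright, mostly perinuclear Dy547 puncta that overlap the antibody puncta and lie within LAMP1-positive structures, sometimes visibly ringed by LAMP1 where lysosomes have swollen. There may be some surface signal and some LAMP1 vesicles without cargo. The cytosol should look dark, and antigen-negative cells should show little beyond LAMP1. The confocal will show lysosomal delivery well, but 1% escape will look like none, so detecting that fraction needs a knockdown assay.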